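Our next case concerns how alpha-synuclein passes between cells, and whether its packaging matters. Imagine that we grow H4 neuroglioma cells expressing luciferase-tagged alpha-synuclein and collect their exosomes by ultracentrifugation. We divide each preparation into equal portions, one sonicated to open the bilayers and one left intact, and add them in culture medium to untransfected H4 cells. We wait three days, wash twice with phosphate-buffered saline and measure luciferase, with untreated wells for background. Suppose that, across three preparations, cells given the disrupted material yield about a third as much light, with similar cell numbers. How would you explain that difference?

Light remaining after washing reflects how much active, tagged protein the cells have acquired and retained. Both portions begin with the same cargo, and cell numbers are similar, so the difference must arise from what sonication does to the vesicles or their contents.

One possibility is damage to the luciferase itself. To explain the whole result, sonication would have to destroy about two thirds of its activity. Prolonged heating or foaming could do that, but brief, chilled sonication is routinely used to release active enzymes, and membranes generally open well before proteins unfold. A rough loss of 10–20% would still leave delivery at only about 40% of the intact value. Reading an aliquot of each portion before addition, under the same lysis conditions, would supply the correction.

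Another possibility is that the light comes from vesicles stuck to the cell surface, since saline washes do not remove everything. Some probably does, but three days allows ample endocytosis, so surface binding is unlikely to account for the whole difference. A trypsin treatment would establish the internal share.

The likeliest explanation is therefore that intact exosomes deliver alpha-synuclein to recipient cells more effectively than disrupted material does. The vesicle concentrates its cargo, offers a surface that cells bind and internalise, and shelters the protein in the medium. The remaining third plausibly reflects uptake of free protein and of surviving or resealed vesicles. Packaging thus matters, by roughly threefold here, although the measurement reflects net accumulation and does not show that the protein reaches the cytosol.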